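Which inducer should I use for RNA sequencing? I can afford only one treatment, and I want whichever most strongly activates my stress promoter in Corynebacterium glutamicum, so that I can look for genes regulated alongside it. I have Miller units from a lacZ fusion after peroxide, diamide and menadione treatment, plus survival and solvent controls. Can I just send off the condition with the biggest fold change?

Check the ranking before spending that money. Oxidants can reduce β-galactosidase activity by differing amounts, unnoticed by your controls, so you could discard your best inducer. Run quantitative RT-PCR on the native transcript from three independent cultures per condition, normalize to a reference that stays constant, and sequence the treatment with the largest increase over solvent.

Rely on Miller units only if every dose both spares preformed LacZ in extract and leaves activity per lacZ transcript undiminished in a constitutive fusion. Use your actual exposure time for both checks.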